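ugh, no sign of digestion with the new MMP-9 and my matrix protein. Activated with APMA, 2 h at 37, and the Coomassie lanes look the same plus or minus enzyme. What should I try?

My best bet is incomplete activation, since proMMP-9 responds slowly to APMA. Try 1 mM for 16 to 24 h at 37°C, using a fresh stock in DMSO, unless the supplier specifies otherwise. Check that you have the proenzyme, because preactivated MMP-9 needs no APMA.

Next, check the buffer. Use 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM CaCl2 and 0.05% Brij-35. EDTA or DTT carried in with your substrate can kill activity, so desalt it if necessary.

The digest may also be too gentle, as Coomassie easily hides 10% cleavage. Try about 2 µg substrate with 100 ng enzyme, sampling at 2 h and overnight, with enzyme-only, substrate-only and 20 mM EDTA controls.

To tell these apart, digest gelatin (or type I collagen heated at 60°C for 20 minutes) alongside, both alone and mixed with your protein. If gelatin alone survives, suspect the enzyme or buffer. If it survives only in the mixture, your prep is inhibitory. Don't rely on zymography here, because the proenzyme also clears the gel.

If gelatin disappears in both, your protein may resist cleavage, as native fibrillar collagen largely does. Try it heat-denatured, and look for small clips on a gradient gel by silver stain or western. A cut very near one end can leave the band looking intact by either method, so if your protein has floppy ends, check for released peptides by mass spectrometry before calling it resistant. If gelatin survives even after overnight activation in clean buffer, ask for a replacement lot.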